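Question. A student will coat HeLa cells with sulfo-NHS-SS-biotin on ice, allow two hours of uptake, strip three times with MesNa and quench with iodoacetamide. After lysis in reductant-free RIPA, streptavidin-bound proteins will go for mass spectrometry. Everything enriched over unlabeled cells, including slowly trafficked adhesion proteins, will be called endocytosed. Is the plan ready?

Model answer. Premature cleavage of the linker in the lysate is unlikely, since the MesNa is quenched and the buffer contains no reductant.

The weakness is that location is inferred from a tag's survival. Any treatment that misses a few exposed tags misassigns their owners, and the error weighs most on molecules that seldom move.

Unlabeled cells cannot reveal this, having no label to leave behind. With 2% of surface biotin surviving, background makes up a tenth of the signal at 15% uptake, but half at 2% uptake. An adhesion protein could make the list without entering at all.

The plan therefore needs a pilot. Surviving surface label can pose as cargo, but results are mixed, with some labs leaving about 2% and others under 0.1%. The student should measure both uptake and the signal from labeled, never-warmed, stripped cells. If the remainder matters for slow proteins, intact cells should receive 25–50 µg/mL free streptavidin for 30 cold minutes after quenching, then five washes before lysis. Once staining confirms that this hides only the outside label, the student should run an identically treated never-warmed sample, subtract it from each peptide, and distrust proteins close to that background.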